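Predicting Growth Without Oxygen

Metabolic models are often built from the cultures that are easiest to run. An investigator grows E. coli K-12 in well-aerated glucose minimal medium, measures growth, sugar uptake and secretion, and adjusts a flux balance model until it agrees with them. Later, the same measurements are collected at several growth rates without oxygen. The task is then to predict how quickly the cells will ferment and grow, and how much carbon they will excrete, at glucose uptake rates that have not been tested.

Closing oxygen uptake is insufficient, because fitted ATP maintenance absorbs errors in respiratory ATP yield. It totals about 70 mmol/gDW/h in fast aerobic growth, but about 20 anaerobically, almost regardless of growth rate. Keeping aerobic values can underpredict fast growth by a third to a half.

Replace them first. With oxygen closed and measured growth and succinate secretion fixed, find the maintenance flux at which minimum glucose uptake matches each anaerobic measurement. Regress it on growth rate, taking the slope as growth-associated and the intercept as non-growth-associated maintenance. Laboratories report mixed results, so check against withheld secretion rates.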